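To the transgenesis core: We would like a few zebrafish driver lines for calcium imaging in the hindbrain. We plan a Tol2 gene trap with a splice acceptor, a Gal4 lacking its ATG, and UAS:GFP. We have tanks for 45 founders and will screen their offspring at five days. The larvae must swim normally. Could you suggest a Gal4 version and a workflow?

From the core: Your design gives you no control over how much activator a cell makes. It is produced only as part of a trapped protein, at that gene's natural level. When a detector is scarce and has something bulky attached, weakening it further can probably leave real events too faint to see.

The detector here is Gal4, and your need for healthy swimmers makes the attenuated Gal4-FF tempting. With it, good hindbrain insertions could be discarded as dark, and all 45 founders might yield no driver.

We would build with Gal4-VP16. It is toxic when overexpressed, but even very bright trap lines have shown no overt defects, although that evidence comes from one backbone. You will still want to check swimming in the lines you keep.

We will inject about 25 pg of plasmid with and without 25 pg of transposase mRNA, and image at three days. Embryos without transposase should be dark, and nearly all the others should have fluorescent cells. Raising the brightest 20–30% should give you six or seven lines across all tissues, so hindbrain drivers may take further rounds. If you want a weaker activator considered, we will inject it alongside Gal4-VP16, image both at identical settings, and raise it only if it is no dimmer.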